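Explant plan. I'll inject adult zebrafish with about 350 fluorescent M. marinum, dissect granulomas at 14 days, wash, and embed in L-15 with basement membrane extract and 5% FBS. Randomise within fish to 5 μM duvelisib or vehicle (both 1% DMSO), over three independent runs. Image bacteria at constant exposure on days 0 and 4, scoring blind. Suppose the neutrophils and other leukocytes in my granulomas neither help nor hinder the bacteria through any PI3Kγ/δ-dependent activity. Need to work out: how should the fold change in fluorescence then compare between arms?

If PI3Kγ/δ activity in the leukocytes makes no difference to the bacteria, I have removed duvelisib's intended route to changing burden. Any gap between arms would then need another route, so I first wonder about direct antibacterial action. Duvelisib was developed against human leukocyte kinases, and its potency depends on the particular ATP pocket of class I PI3Ks. Zebrafish have these enzymes, but M. marinum does not. The drug would have to cross the granuloma and a poorly permeable mycobacterial envelope, then inhibit an unrelated target at 5 μM or less after protein binding. As a rough illustration, if controls grew fourfold, reducing the final signal by 30% would require slowing growth by about a quarter. That is substantial activity, and I see no reason to expect it from this compound.

Next I consider the readout. Fluorescence works most simply as a measure of burden in broth or transparent larvae, where light escapes easily and signal tracks bacterial number. An adult granuloma is thicker, scatters light and can retain fluorescent protein from dead bacteria. That may compress the fold changes, but each explant is compared with its own starting image, and size and necrosis are randomised between arms. To create a difference, duvelisib would have to alter the tissue's optics substantially, which seems unlikely from changing leukocyte movement or signalling.

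I also notice that 1% DMSO for four days could mildly stress the explants, but both arms receive it, so it should shift them together.

Under the stated supposition, I expect the day 4 to day 0 fold change to be about the same with duvelisib and vehicle, giving a ratio between arms near one. Fluorescence may well rise in both. A reproducible reduction with duvelisib would make me doubt the supposition first, and a broth growth curve at 5 μM would then be a simple way to check the less likely direct effect.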